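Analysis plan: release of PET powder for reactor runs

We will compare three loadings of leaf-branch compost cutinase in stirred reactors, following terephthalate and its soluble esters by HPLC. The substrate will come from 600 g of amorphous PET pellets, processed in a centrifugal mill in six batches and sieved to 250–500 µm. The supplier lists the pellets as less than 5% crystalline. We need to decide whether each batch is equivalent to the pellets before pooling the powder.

The deciding measurement will be the height of the heat-capacity step at the glass transition. Milling can convert the readily hydrolyzed mobile amorphous fraction (MAF) into a resistant rigid amorphous fraction (RAF), probably through frictional heat. Neither is crystalline, so a powder could pass a crystallinity test and still lose perhaps half its conversion. Only MAF contributes to the step.

1. We will set aside 10 g of pellets, pre-freeze the rest in liquid nitrogen and keep them cold throughout milling.

2. After room-temperature drying, three 5–10 mg portions of each batch and of the pellets will be scanned from 0 to 300 °C at 10 °C/min in a differential scanning calorimeter calibrated for heat capacity. Only first heatings count, since melting erases the mill's effects.

3. We will extend the baselines on either side of the transition to its midpoint and divide their gap in W/g by 0.167 K/s to obtain ΔCp. If relaxation or cold-crystallization peaks intrude on the baselines, we will use the reversing signal of a modulated scan.

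4. We will calculate MAF = ΔCp/(0.405 J/(g·K)). The melting and cold-crystallization enthalpies give crystallinity, Xc = (ΔHm − |ΔHcc|)/(140 J/g), leaving RAF = 1 − Xc − MAF.

5. A batch will be pooled only if it lies within three percentage points of the pellets for Xc and five for MAF and RAF. A shift from MAF to RAF beyond uncertainty excludes it even at identical crystallinity. These limits are unvalidated and will be refined from replicate scatter, as a ΔCp error of 0.02 J/(g·K) alone moves MAF five points.

6. To test the limits, we will hydrolyze pre-frozen and deliberately uncooled 250–500 µm powders and plot product release against MAF. Evidence for the size of the loss is thin, and particle size may explain some of it.

Our report will note that bulk scans can miss surface damage and that conversion can exceed MAF.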